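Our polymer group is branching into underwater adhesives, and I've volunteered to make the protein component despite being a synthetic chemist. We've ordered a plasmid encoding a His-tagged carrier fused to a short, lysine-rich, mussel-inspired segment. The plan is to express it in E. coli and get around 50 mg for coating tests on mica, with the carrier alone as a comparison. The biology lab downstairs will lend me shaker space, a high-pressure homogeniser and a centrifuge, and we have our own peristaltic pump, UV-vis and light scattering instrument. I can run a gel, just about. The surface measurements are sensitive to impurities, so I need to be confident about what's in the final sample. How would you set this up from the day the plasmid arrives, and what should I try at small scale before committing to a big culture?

I'd use nickel affinity followed by cation exchange, piloting both first. Transform the plasmid into DH5α for stocks and sequencing, and BL21(DE3) for expression, assuming a T7 promoter. Order the carrier-only plasmid now.

Grow 50 mL cultures in LB with antibiotic to OD600 0.6, add 0.3 mM IPTG, and compare 18 °C overnight with 37 °C for three hours. Run soluble and pellet fractions on a gel, then test binding to a little nickel resin. Cationic fusions can be soluble yet bind poorly, possibly through tag masking. If yours escapes into the flow-through and wash, compare untreated lysate with some mixed with 0.2% sarkosyl (a detergent) for 15 to 18 hours at room temperature before centrifuging, eluting that portion with 0.2% too. Scale from the purified yield, allowing twofold losses; expect several litres.

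Homogenise cold in 50 mM phosphate, 500 mM NaCl and 20 mM imidazole, pH 8, with EDTA-free protease inhibitors. Centrifuge at 20,000 g for 30 minutes, filter, and pump onto a 5 mL nickel column. Wash with 1 M NaCl to remove nucleic acids, then elute with 250 mM imidazole. Dialyse into 100 mM NaCl at pH 7 and elute from SP resin with increasing salt. The carrier may need anion exchange instead.

Dialyse both proteins into identical buffer, avoid glass and unnecessary detergents, and keep the final dialysate as your mica blank. If you need sarkosyl, treat both proteins alike and confirm removal by mass spectrometry, since traces could alter adhesion. Check purity by gel, nucleic acid by A260/A280 (about 0.6), and aggregation by light scattering. Get an intact mass too, since clipped tails can escape a gel.

E. coli won't convert tyrosine to DOPA, so if your design needs catechols, add a tyrosinase step.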